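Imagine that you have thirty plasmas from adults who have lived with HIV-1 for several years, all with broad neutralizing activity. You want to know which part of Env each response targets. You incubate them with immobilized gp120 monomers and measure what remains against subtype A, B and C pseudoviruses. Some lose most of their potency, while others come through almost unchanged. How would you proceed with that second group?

The customary move is to send them for apex, interface and gp41 mapping alone, and its flaw is that it discards the V3-glycan supersite at N332 untested. We expect those antibodies to stick to monomers because the famous monoclonals do. Yet in polyclonal plasma, you could miss roughly half of the N332 responses that way. The cause is unsettled, and some laboratories see no such resistance.

So ask the virus directly. Titrate all thirty plasmas against wild-type pseudoviruses and matched versions lacking one or two supersite glycans. Why two? An antibody deprived of one glycan can sometimes manage with its neighbor. You want to see titers fall in at least four strains, ideally from different subtypes. When they do so consistently, believe that result even if the monomer removed almost nothing.

Keep testing the other sites in parallel, since weak depletion counts only against the CD4-binding site, and only provisionally. Finally, plot depletion against knockout effect for every sample. That will tell you whether this problem occurs in your own collection.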